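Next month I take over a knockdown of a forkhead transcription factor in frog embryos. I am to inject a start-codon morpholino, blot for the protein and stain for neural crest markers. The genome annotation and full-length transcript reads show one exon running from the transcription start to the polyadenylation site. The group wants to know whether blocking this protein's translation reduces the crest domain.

I should first ask whether this oligo could remove the protein by altering its RNA. Intended translation blockers can cause skipping when they bind within an internal exon. On narrow Xenopus evidence, they can also cause intron retention when they straddle a junction. With either arrangement, I would want RT-PCR before interpreting a blot.

Both require an intron, however, and this transcript is one exon from end to end. That includes the untranslated regions, where an intron would be easy to overlook. It cannot be mis-spliced, so a splicing assay on it would have nothing to find. Reading loss of the protein as blocked translation is reasonable here.

What remains is the usual question of whether the phenotype belongs to this gene, since any morpholino can affect other transcripts. I will compare with control-injected siblings, measure protein at the dose used for staining, and confirm the crest phenotype with a second morpholino that does not overlap the first. I will go ahead with the standard knockdown and those ordinary specificity controls.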